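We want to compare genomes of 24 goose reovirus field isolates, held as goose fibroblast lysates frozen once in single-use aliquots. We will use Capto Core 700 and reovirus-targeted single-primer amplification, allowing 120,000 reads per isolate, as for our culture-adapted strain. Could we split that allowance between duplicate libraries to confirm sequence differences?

Freeze–thaw damage is the usual fear, but single-use aliquots largely dispose of it. Look instead at where your allowance originated. An estimate tuned on one kind of material assumes that the next has the same composition. Microbiologists who judge soft agar by how cloudy broth looks can greatly undercount swimming bacteria, possibly because the agar disguises them.

Your adapted strain is the broth in that story. It may contain far more virus per unit of host RNA than your isolates, so I suspect both duplicates would have gaps, and real differences would go unconfirmed.

For avian reovirus in chicken cells, your preparation typically leaves field isolates at 1–5% viral reads, whereas adding host rRNA depletion usually gives over 50%. Put that step before reverse transcription, using probes matched to goose 18S, 28S and mitochondrial RNAs, RNase H, DNase I and bead cleanup. Since geese may differ, try three isolates both ways. If depleted libraries reach half viral, 60,000 reads of 250 bases should just give 200× depth. Otherwise, raise the allowance before splitting it.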